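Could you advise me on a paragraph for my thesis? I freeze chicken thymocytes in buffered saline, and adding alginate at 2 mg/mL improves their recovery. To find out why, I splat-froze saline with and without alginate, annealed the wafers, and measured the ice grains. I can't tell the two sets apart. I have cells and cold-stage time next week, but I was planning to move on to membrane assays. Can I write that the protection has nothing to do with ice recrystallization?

So far, you can write that alginate alone showed no detectable inhibition and that activity with cells is untested. Cells can change how an additive behaves, and your wafers contained none.

Use next week to prepare four samples: saline, alginate in saline, washed thymocytes in saline, and alginate plus thymocytes. Keep alginate at 2 mg/mL. Match the cell counts, covering your freezing density and a series around it.

Drop 6 μL from about 1.5 m onto a slide at −78 °C and anneal at −8 °C for 20 minutes. Under polarized light, average the ten largest grains per field to get G, using at least three independent replicates.

Then compare G(alginate + cells)/G(cells) with G(alginate)/G(saline). The cells-only sample accounts for simple obstruction of the ice. If the first ratio is clearly below both one and the second, report cell-dependent inhibition that may contribute to protection.

Evidence for this effect is limited to one polymer with red cells, so thymocytes may differ. If the mixture is also inactive at your working density, you can turn to membranes with much better justification.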